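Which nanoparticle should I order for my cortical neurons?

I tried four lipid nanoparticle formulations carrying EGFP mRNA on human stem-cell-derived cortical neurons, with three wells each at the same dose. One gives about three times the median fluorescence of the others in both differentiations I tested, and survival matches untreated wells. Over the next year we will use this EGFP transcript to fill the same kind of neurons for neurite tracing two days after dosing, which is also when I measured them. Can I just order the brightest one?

Yes, order the brightest one.

A fluorescence screen can mislead when the reporter stands in for some other cargo. Genome editing is the case to watch, because a long Cas9 mRNA and a small guide must both work in one cell. A formulation that excels with a short reporter transcript may handle that pair poorly, so even a large lead in brightness can turn into a loss in editing. Someone with that goal would need to keep the dimmer candidates and compare them by sequencing.

You will be delivering the very transcript you screened, to the same cell type, and looking at the same time after dosing. Fluorescence is also the result you need. Your ranking therefore measures performance in the actual application, and you have already checked survival and repeated it in a second differentiation.

Use the dose you tested, and set your exposure so that thin processes are clearly visible. No further formulation comparison is needed for this project. Reopen the choice if you later load a different RNA.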